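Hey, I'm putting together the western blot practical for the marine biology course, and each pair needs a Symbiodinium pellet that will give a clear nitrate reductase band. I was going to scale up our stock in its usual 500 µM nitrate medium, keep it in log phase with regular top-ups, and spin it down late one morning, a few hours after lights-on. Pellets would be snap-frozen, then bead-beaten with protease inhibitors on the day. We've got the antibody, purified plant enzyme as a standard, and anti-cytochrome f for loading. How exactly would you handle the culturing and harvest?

From plants and green algae, you'd expect cells growing on nitrate in the light to contain plenty of nitrate reductase. Your morning harvest suits a light-regulated enzyme, ammonium repression should be minor if nitrate is the only added nitrogen, and freezing followed by bead-beating with inhibitors should limit degradation.

If the students nevertheless saw good cytochrome f and a good plant standard but an empty sample lane, what would explain it? Poor antibody recognition is possible, since the plant standard says nothing about binding to the dinoflagellate protein. The other candidate is the culture's history. Nitrate reductase turns over quickly and responds to internal nitrogen status as well as nitrate supply. Symbiodinium grows slowly and can store nitrogen, so cells continually topped up with 500 µM nitrate may get by with very little enzyme. Growth on nitrate shows that some is present, but not that there is enough for a class blot.

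I can't be sure your stock would give a faint band, but I think it is a real risk. Cells that have run down their reserves and then meet nitrate in the light seem a better bet, because demand and induction coincide.

I would grow the biomass as usual, wash it twice into nitrogen-free medium, and hold it for about three days on the normal light cycle. Then add 500 µM nitrate at lights-on, with no ammonium, and harvest about six hours later, spinning quickly and snap-freezing single-use pellets. Those timings are starting estimates, so run one small pilot with your antibody, comparing the routine stock with starved cells at zero, three, six and twenty-four hours after refeeding. Load equal total protein, since starvation can lower cytochrome f, and prepare the class batch using whichever condition gives the clearest band.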